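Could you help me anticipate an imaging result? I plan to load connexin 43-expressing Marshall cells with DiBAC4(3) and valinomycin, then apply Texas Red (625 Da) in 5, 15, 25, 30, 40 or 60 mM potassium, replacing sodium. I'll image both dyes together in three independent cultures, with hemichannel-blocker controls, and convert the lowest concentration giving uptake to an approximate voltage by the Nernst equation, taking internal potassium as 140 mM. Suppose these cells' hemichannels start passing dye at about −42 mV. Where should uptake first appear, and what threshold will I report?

Uptake should first appear at 30 mM potassium, and you will report a threshold of about −40 mV.

Valinomycin makes potassium the dominant permeant ion, so the membrane potential follows E = 59 mV × log([K]out/140 mM) at 25 °C. Your 5, 15, 25, 30, 40 and 60 mM solutions therefore give approximately −85, −57, −44, −39, −32 and −22 mV. The 25 mM step falls just short of −42 mV, and 30 mM is the first to pass it. At 37 °C, those two steps give about −46 and −41 mV, so the answer is the same.

The conversion does rest on an assumed internal potassium concentration and on other ions contributing little, so it is worth asking how far off it could be. If internal potassium were really 130 or 150 mM, every voltage would move by only about 2 mV. Sodium and chloride leaks should be small beside the valinomycin conductance while the hemichannels are closed. Open hemichannels are poorly selective and could depolarise the cells further, but that happens after the threshold has been crossed. An error of a few millivolts might give faint uptake at 25 mM, but it is comparable to the 5 mV spacing between those steps and would not materially alter an approximate threshold.

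In the images, DiBAC4(3) fluorescence should generally rise with potassium, because the anionic dye accumulates in depolarised cells. Texas Red should remain near background at 5 to 25 mM, become detectable at 30 mM and be clear at 40 and 60 mM. At 625 Da, it is small enough to pass through connexin 43 hemichannels. Blocker-treated cells should still depolarise while taking up little Texas Red.

You can describe the result as uptake beginning at approximately −40 mV, bracketed by the 25 and 30 mM steps.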